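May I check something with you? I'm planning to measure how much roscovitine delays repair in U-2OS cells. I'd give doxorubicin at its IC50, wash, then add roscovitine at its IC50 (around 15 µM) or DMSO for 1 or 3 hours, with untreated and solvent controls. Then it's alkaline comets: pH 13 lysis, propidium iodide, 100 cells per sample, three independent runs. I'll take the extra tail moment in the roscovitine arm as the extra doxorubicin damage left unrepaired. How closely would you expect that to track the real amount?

The alkaline comet was developed largely on irradiated mammalian cells, and it relies on breaks freeing DNA to migrate, on damage stopping when treatment ends, and on the second treatment adding few breaks of its own.

Your cells meet the first condition. Many doxorubicin breaks are capped by topoisomerase II, but denaturing alkaline conditions reveal these too. The second holds less perfectly, because intercalated doxorubicin lingers after washing and can keep making breaks. Both arms start with the same load, though, so roscovitine would have to change retention or topoisomerase trapping substantially within three hours to create the difference. I'd expect that to be a minor contribution.

Could roscovitine itself produce tails? Prolonged exposure can cause replication stress and apoptosis, but it is a kinase inhibitor that doesn't attack DNA, and an IC50 for growth usually reflects days of treatment. At 15 µM for one to three hours, I'd expect tails near baseline. A roscovitine-only slide would confirm that cheaply.

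I'd therefore expect the extra tail moment to track the extra remaining damage reasonably well, provided the tails aren't saturated. Report it as a relative measure of net strand breaks and alkali-labile sites, and take a sample at washout if you want the fraction remaining.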